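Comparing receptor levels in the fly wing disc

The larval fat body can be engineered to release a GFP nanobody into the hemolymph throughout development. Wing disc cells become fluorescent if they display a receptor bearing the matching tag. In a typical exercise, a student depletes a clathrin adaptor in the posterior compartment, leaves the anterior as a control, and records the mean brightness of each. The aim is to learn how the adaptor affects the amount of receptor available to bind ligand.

Before comparing compartments, find out where the control cells keep their fluorescence. Labeling has continued for days, and internalized receptors have carried nanobody inside throughout that time. Quenching and proteolysis remove some signal, but steady uptake can still maintain an internal pool brighter than the membrane.

At steady state, total fluorescence is S(1 + kT), where S is surface fluorescence, k is the internalization rate constant, and T is the effective lifetime of internal fluorescence. Suppose kT is 4. A complete block that doubles surface receptor takes the total from 5S to 2S. The cell looks dimmer while displaying twice as much receptor.

In the anterior compartment, sum background-corrected punctate and diffuse fluorescence separately. Compare the puncta with Rab7 and AP-2 markers, because surface clusters also look like spots. Next, score total intensity and puncta density in both compartments. If endosomal signal dominates the control and both measures fall posteriorly, reduced uptake is the leading explanation. If membrane signal dominates, depletion may instead brighten the cells. To measure receptor accessible to ligand, surface-label chilled discs from larvae lacking the secreted nanobody.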